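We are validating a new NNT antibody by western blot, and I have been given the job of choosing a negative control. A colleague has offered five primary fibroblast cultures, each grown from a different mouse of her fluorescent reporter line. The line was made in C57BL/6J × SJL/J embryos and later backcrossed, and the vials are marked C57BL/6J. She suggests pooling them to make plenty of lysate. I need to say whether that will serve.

A quick yes could get a good antibody rejected, because a band in that supposedly negative lane might be real NNT. C57BL/6J carries an Nnt deletion, but this line also descends from SJL/J, which has the intact gene. Backcrossing does not guarantee its removal. K18-hACE2 mice have the same ancestry and the same problem, even when they come from Jackson.

I will keep the five cultures separate, since one carrier would put NNT into the whole pool. From each I will extract DNA and run a PCR that detects both the intact and deleted alleles, alongside known controls. One culture's result cannot stand for the others.

Only cultures homozygous for the deletion qualify as negatives for full-length NNT. Any with an intact copy become candidate positive controls, and a failed reaction leaves that culture unassigned until I repeat it. If none qualifies, I will get cells from ordinary inbred C57BL/6J mice. Each vial's genotype will go in the inventory separately from its strain name.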